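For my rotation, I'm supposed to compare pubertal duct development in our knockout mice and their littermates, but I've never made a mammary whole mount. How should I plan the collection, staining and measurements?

I'd collect carmine-stained #4 glands at six weeks, when ducts are still invading the fat pad. Start with six to eight females per genotype across at least three litters, and practice on spare mice first.

1. Record body weight and estrous stage, since small or late-maturing mice can have shorter ducts.
2. Remove the whole inguinal gland, including the nipple end and lymph node. Spread it thinly on a charged slide and let it stick for about five minutes. Fix the opposite gland in formalin for histology.
3. Fix the mount in Carnoy's (6:3:1 ethanol, chloroform and acetic acid) for four hours to overnight in a fume hood.
4. Rehydrate through 70%, 50% and 30% ethanol to water, about ten minutes each, then stain overnight in carmine alum.
5. Dehydrate through 70%, 95% and 100% ethanol, 15 minutes each, clear in xylene overnight, and mount with Permount. Cloudy glands usually need fresh absolute ethanol and longer clearing.
6. Photograph at one magnification with a scale bar. Working blind in Fiji, measure extension past the lymph node's center, percentage of fat pad filled, branch points per duct length and terminal end bud number.

Treat each mouse as one replicate and account for litter. If you find a difference, add a ten to twelve week group to see whether knockouts catch up.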